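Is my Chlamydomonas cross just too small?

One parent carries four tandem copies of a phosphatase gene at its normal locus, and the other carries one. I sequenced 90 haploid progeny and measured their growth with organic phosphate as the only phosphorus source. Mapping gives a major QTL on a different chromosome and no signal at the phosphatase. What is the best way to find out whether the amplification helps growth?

Most people would rescan with the major QTL as a covariate, but that still tests ancestry. An array can change length within one cross while its flanking markers stay the same, concealing a dosage effect.

Check yours by estimating copies in every phenotyped offspring: divide mean deduplicated repeat depth by single-copy flank depth. Then regress growth on copies separately for each major-QTL allele, since only one background may respond, and report both slopes with confidence intervals. Until then, your flat scan means only that you detected no haplotype effect.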